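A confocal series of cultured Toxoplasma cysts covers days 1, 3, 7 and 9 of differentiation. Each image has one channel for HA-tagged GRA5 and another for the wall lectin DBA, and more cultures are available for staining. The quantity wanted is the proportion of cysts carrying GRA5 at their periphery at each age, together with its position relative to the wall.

Start with what produces a visible rim. Protein must be present, survive processing, and be reached by antibody. As a rough model, for age t and treatment d:

Observed rim fraction = P(t) × R(t,d) × A(t,d).

Here P is the true fraction, R is retention, and A is access. Using one protocol throughout cancels R and A between ages only if neither depends on age. Both do. Continuous saponin, even at 0.01%, spares most young rims but can remove around half of the oldest. Falling R then masquerades as falling P.

We therefore need R near one, which a brief pulse provides. Yet the lectin has its own access term, and after a pulse this is effectively zero on days 1 to 3. No single treatment satisfies both needs, so parallel coverslips follow.

1. Fix three per age for 10 minutes in 4% paraformaldehyde, then quench in 0.1 M glycine.
2. To maximize retention, pulse one with 0.01% saponin for 10 minutes. Rinse, then block, stain and wash entirely without detergent.
3. To gain wall access on days 2 and 3, block another with 0.01% saponin for 30 minutes at room temperature and retain it throughout.
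4. To expose day-1 walls and deliberately lower R, do likewise with 0.2% Triton X-100.
5. To keep the denominator independent of lectin access, select cysts by transmitted light and verify a bradyzoite marker. Divide those with rims by all imaged.
6. Where DBA shows, mask the widest plane, measure concentric one-pixel layers, subtract background, and scale each channel to its maximum. A peak at or just outside DBA suggests wall or membrane, which confocal imaging cannot cleanly distinguish.

Coverslips of one age share P, so a rim seen after the pulse but lost in continuous detergent points to extraction. Support is limited to one strain in fibroblasts, so check the tagged protein on days 1 and 9 first.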